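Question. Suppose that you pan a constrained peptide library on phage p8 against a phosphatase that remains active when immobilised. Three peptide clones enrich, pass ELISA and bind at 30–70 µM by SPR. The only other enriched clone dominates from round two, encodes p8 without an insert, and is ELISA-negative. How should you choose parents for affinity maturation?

Model answer. Wholesale denaturation of the target is unlikely, since the immobilised enzyme works. More striking is that selection and assay disagree about the leading clone. Any test with a detection limit can make a feeble interaction look like none. Among weak hits, a dominant peptide that fails ELISA and SPR can therefore be worth keeping and testing by competition and mutational selection.

That argument, however, needs a peptide that might bind. This clone displays none, so it has no loops to improve, and its abundance probably reflects faster growth.

Discard it and choose among the three confirmed binders as usual, starting with the tightest. Diversify them on p8, where multivalency supports weak binding, and move improved descendants to monovalent p3.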